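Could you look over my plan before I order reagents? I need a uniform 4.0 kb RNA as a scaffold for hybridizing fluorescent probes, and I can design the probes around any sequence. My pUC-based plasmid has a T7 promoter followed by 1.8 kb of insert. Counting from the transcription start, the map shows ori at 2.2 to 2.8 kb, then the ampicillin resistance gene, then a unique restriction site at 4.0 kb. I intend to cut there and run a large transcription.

Change the template before you order. Your polymerase would have to cross the pUC origin, which can terminate T7 transcription although maps mark no terminator there. You could find roughly half your molecules ending between 2.2 and 2.8 kb. Since the sequence itself is responsible, thorough digestion or a PCR copy of the same region should make no difference.

1. Take 2.2 kb, the distance to the origin's near edge, as this plasmid's limit, whatever a motif search says. If that length would do, end the template before the origin with a cut or reverse primer.
2. For 4.0 kb, you are 1.8 kb short. Clone about 2 kb more between promoter and origin, and arrange a unique cut at 4.0 kb. Alternatively, amplify 4.0 kb of origin-free DNA from another source, putting the promoter on the forward primer.
3. Search the final sequence to confirm that it has exactly one T7 promoter, especially if any piece came from another plasmid.
4. Transcribe a little, treat it with DNase and run a denaturing gel. New DNA can contain stops too, so order probes only after you see one band.
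5. If there is a shorter band, divide each band's intensity by its length, because staining reports mass. With S for the short product and F for the full one, the termination fraction is S/(S + F).

Run the old template alongside if you can. The evidence covers few constructs and one reading direction, the precise stop is unknown, and your conditions may change its strength. A stop in the origin should stay the same size when you cut farther downstream, but grow by 2 kb if you deliberately transcribe through the origin of the enlarged plasmid.

If you cannot rebuild, gel-purify the 4.0 kb RNA. Allow for losing about half the transcripts to termination and more during recovery.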